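A comparison with nothing cannot tell you which property of an agent did the work.

In malaria parasites, candidate gene-activating domains are attached to a DNA-binding protein, TetR. A drug that releases the whole assembly silences a reporter, apparently vindicating the domain. But TetR alone can activate that reporter, by an unknown mechanism.

In marrow cultures, mast cells take up antibodies regardless of their target, probably through their granules. Compared with a tube lacking those antibodies, they appear to carry markers that they don't have. Both controls remove too much.

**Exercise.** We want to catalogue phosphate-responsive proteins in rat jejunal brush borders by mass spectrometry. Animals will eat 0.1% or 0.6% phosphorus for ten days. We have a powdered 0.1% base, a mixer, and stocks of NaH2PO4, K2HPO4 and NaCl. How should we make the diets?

**Solution.** The ingredient must be added as part of something larger, whose other effects will be credited to it. Acid from NaH2PO4 would accompany phosphate as TetR accompanies the domain, or stickiness the antibody. Acid-responsive proteins might then enter the catalogue. Intestinal uptake itself can rise on acidic high-phosphate diets, unlike pH-matched ones, although labs disagree and the cause is unproven.

Dihydrogen salt alone acidifies food, even with a sodium control. Start instead with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. Bring both diets to pH 7.2, measured in identical slurries, and balance cations. Check whether formulation matters with an extra NaH2PO4-only group, and list only proteins that respond to the blend.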